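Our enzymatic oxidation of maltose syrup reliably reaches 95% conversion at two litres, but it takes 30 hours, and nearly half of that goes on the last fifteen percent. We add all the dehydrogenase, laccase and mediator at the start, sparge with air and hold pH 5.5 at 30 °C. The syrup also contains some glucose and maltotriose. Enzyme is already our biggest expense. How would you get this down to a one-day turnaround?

I'd first try staging the additions, keeping total enzyme the same. Laccase and mediator often decay during turnover, leaving little capacity just when the remaining sugar is hardest to oxidize. Start with all the dehydrogenase and two thirds of the laccase, then add the rest with fresh mediator at about 12 hours.

Before committing a batch, take broth at 16 hours, run HPLC, and shake portions with extra mediator, laccase, dehydrogenase or nothing for three hours.

- If mediator or laccase restores the rate, feed that component. Mediator alone would be the cheapest fix.
- If only dehydrogenase helps, assay its remaining activity. If much has been lost, split that dose too and reduce foaming.
- If the enzymes are healthy and mostly glucose or maltotriose remains, the tail reflects substrate preference. A higher-maltose syrup may cost less than more enzyme.
- If mostly maltose remains, it has probably fallen below the Km. Try 35 °C for the tail, checking stability in a flask first.

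Also log dissolved oxygen. If it sits below about 20% of air saturation early on, faster stirring or oxygen enrichment could save several hours before the tail begins.

Aim for 21 to 22 hours to leave time for cleaning. If you're still short, ask whether the specification allows stopping at 90 to 92%.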